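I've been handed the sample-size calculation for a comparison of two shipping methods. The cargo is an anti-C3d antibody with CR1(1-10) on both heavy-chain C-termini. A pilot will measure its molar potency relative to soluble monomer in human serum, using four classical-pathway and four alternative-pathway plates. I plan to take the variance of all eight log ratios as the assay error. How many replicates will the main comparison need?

Pooling presumes that both assays estimate one number, fixed by how many active units the molecule carries. But joined units can assist one another on some arrangements of targets and merely add together on others. Combining such assays disguises a real difference as noise.

Here the CR1 pair encounters convertases built on C3b in one assay and C4b in the other. Ratios near eight and two would give a geometric mean of four, describing neither, with roughly twofold scatter even if my pipetting were perfect. I'd order far too many replicates, and averaging would dilute any damage confined to one pathway.

I should expect about 6–12 in the alternative pathway, probably reflecting bivalent C3b binding, and about two in the classical, where that synergy is absent. I'll estimate the variance of the log ratio within each pathway from independent runs, then calculate replicates for each and book the larger number. The shipping comparison will also stay split by pathway, with any fall to an alternative-pathway ratio of 1–3 prompting a check for clipping.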